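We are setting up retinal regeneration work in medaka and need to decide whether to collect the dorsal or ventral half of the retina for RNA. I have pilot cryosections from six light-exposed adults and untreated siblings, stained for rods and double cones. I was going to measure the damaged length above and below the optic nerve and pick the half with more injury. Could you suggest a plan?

First trace each retina from margin to margin along its curve, and put the boundary halfway along that line. Measure how far damage reaches on either side, separately for rods and double cones, and use that same boundary when dissecting.

In zebrafish, the nerve exits ventrally enough that a mostly ventral band of rod loss can sit above it and be scored as dorsal. A similar offset could make you collect the wrong half. I cannot say how large any offset is in medaka, so mark the nerve on your traces and check.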